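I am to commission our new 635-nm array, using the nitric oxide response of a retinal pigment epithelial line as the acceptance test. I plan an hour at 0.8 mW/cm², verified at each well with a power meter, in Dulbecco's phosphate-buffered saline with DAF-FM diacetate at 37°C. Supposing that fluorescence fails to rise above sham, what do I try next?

A weak lamp would be everyone's first guess, but the meter covers that.

What I notice is that I am asking cells to work in a liquid that doesn't feed them. When supplies run short, a sound assay can come back blank. Fecal bacteria kept in diluted fecal fluid show almost no labeling of new DNA until rich broth is added, probably because the fluid cannot sustain replication. It would be easy to blame the labeling chemistry.

My saline is that fluid, and the array is what I would wrongly blame. I could send back a perfectly good instrument.

In this line, fuel decides whether red light moves the signal and which way, although the mechanism isn't established. I should expect nothing without substrate, a rise of roughly 15% with pyruvate, and a fall of roughly 20% with succinate, so I can't grab whichever fuel is nearest. I will hold the light settings and retest with 8 mM sodium pyruvate beside plain saline, with foil-covered shams for both. Better still, I will include pyruvate from the first plate.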